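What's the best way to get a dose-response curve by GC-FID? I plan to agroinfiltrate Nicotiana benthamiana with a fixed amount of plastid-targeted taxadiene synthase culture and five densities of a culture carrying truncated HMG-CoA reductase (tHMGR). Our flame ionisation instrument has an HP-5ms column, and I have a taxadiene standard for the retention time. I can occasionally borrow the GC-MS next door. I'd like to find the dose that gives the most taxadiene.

Most people would plot peak area against dose, but that curve can rise without any extra taxadiene. tHMGR raises a host compound that nearly coelutes on HP-5ms, and FID counts both.

Infiltrate each dose without the synthase too. Run those, the synthase-only extract and the combinations by full-scan GC-MS. The compounds share m/z 272, 257, 122 and 107, so look for the host's extra ions at 218, 203, 175 and 147. If they overlap, first try another oven program or column on mixed synthase-only and tHMGR-only extracts. Build your curve only from resolved taxadiene peaks.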